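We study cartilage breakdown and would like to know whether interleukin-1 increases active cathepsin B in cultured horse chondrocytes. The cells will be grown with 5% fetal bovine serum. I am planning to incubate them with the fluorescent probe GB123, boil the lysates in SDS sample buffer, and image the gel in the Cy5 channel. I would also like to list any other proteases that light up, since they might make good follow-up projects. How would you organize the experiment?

Most people would begin by labeling with GB123 alone and counting every band, reasoning that only probe attached through its warhead could survive SDS. That reasoning fails in human glioblastoma cells grown in 10% serum. They show an intense band close to 66 kDa with both GB123 and GB125, a matching compound with a nonreactive amide in the warhead's place. The protein is apparently albumin. Read at face value, such a band would exaggerate activity and put a false target on your follow-up list.

Whether the same thing happens in your chondrocytes at 5% serum has to be checked in your cultures. Don't assume that less serum makes you safe.

1. Set up untreated and interleukin-1-treated cells, with three sets of wells for each.
2. Give the first set GB123 and the second GB125. Match the probe concentration and incubation, and use your ordinary medium and washes for both. This pair is the essential part of the design.
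3. Expose the third set to a cathepsin inhibitor, and then label it with GB123.
4. Run the three lysates in adjacent lanes with equal protein and a size marker.
5. Strike any band that is bright with both compounds from your activity measurements and your candidate list. If one appears near 66 kDa, its presence with GB125 is not in itself a sign of mixed-up tubes.
6. Locate cathepsin B, far below that position, and verify that it is missing from the inhibitor lane. Measure this band alone and divide the stimulated value by the untreated value.

You may hear that the quenched probe GB119 gives cleaner gels. It does leave much less signal at 66 kDa in the glioblastoma cells, but it chiefly detects cathepsin L and barely labels B, if at all, in culture. For your enzyme, order GB125 to go with the GB123 and base the answer on the cathepsin B band.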